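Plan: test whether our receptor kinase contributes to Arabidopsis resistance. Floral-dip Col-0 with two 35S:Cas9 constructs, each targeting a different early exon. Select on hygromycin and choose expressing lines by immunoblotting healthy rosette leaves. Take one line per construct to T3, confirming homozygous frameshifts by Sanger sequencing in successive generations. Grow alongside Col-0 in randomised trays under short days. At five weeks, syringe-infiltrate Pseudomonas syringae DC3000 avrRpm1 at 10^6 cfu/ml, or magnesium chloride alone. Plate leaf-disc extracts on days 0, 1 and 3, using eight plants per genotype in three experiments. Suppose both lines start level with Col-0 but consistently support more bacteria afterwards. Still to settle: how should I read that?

The edited lines differ from Col-0 in having been transformed as well as in carrying frameshifts, so the first question is whether that history could increase bacterial growth. A T-DNA insertion or off-target cut could damage a defence gene. However, independent transformants made with different guides are very unlikely to share such damage. Both may still express Cas9 and the hygromycin marker, but neither protein has an evident route to weakening this response. Selection stress would matter if the tested plants came straight from antibiotic plates, whereas the plan describes selection to establish lines, followed by growth alongside Col-0.

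Mosaicism deserves thought because 35S-driven Cas9 often edits leaves without producing heritable changes. Homozygous frameshifts confirmed in successive generations largely settle that concern. Residual protein from downstream initiation or exon skipping would more probably conceal a phenotype than produce the same one from two different early exons.

Altered leaf structure could change how much inoculum enters, but equal day 0 counts argue against that. Tissue collapse triggered by avrRpm1 could distort sampling, although 10^6 cfu/ml is below the doses normally used for confluent collapse and is reasonable for following growth. The magnesium chloride controls should expose injury or contamination from infiltration itself.

The remaining issue is scope. Growth of this strain is limited by both basal defence and RPM1-triggered immunity, so weakening either could raise the counts. Separating them would matter for a claim about RPM1 signalling, but the stated question is only whether the kinase contributes to resistance. Infiltration also bypasses stomatal entry, placing the effect inside the leaf.

The work should go ahead as planned. The result would support, with good confidence, the reading that the kinase helps restrict DC3000 avrRpm1 growth in Arabidopsis leaves under these conditions. The risk that an unrelated defect explains both lines appears low.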